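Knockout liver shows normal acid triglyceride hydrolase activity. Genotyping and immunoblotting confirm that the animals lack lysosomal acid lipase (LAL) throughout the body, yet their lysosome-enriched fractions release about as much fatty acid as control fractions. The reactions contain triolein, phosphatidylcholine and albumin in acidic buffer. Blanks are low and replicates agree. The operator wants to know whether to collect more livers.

**Likely cause:** The emulsion lacks anionic phospholipid. LAL is only weakly active under these conditions, and other hepatic acid lipases can conceal its absence. Extra livers will not correct this.

**Remedy:** Remake the substrate with 300 µM triolein and 45 µM of a 3:1 molar blend of phosphatidylcholine and phosphatidylinositol. Bis(monoacylglycero)phosphate at 17 µM is optional. Retest the existing fractions on the old and new substrates, including vehicle, Lalistat 2 and orlistat tubes, with each inhibitor at 20 µM. Calculate LAL activity as vehicle minus Lalistat, and list the resistant rate separately. Thereafter, use the old substrate only to investigate non-LAL enzymes.

**Confirmation:** The genotypes should separate more clearly on the new substrate. Expect Lalistat to have little effect on knockouts and orlistat to suppress most hydrolysis in either genotype.

**If the problem persists:** Compare lysosomal marker enrichment, because stored fat disrupts fractionation, and equalise Triton X-100, which is inhibitory. Data on the degree of concealment are sparse, so repeat these checks whenever the diet, model, tissue or buffer changes.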